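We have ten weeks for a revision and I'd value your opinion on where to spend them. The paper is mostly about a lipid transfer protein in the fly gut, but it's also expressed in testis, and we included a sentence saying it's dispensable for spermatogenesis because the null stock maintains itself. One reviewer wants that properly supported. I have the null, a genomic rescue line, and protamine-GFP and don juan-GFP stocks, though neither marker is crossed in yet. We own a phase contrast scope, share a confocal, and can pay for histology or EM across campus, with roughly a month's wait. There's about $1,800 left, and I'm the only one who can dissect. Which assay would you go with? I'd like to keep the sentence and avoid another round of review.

To keep that sentence, I'd pay for transmission EM and run a quantitative fertility test while you wait. Fertility and light microscopy can miss substantial individualization failure, because good cysts supply sperm and actin cones can travel without enclosing spermatids.

Get a quote now and submit testes from four or five males each of the null and a matched control, aged two to four days. Score only mature cysts (central, with a dense major mitochondrial derivative), since younger ones normally share cytoplasm. Score membrane enclosure and cytoplasm removal separately for each male, deciding beforehand what difference matters. Even 30 flawless cysts only exclude failure rates above roughly 10%.

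A stock can maintain itself with badly reduced fertility, so cross 20 young single males each of the null, control and rescued null to two or three wild-type virgins apiece. Transfer after five days, remove the parents after another five, and count all adult offspring blind. Run two independent rounds, and report each male's count and the difference with its confidence interval, since a nonsignificant P value won't establish normality. Allow five to six weeks. If the rescue isn't in the null background, start without it, as it matters mainly if you find a deficit.

Add a couple of mornings of phase contrast squashes, about ten males per genotype. Show round spermatids, elongated bundles and seminal vesicles with motile sperm. Keeping males away from females for three days first makes full vesicles easy to see.

I'd skip histology and the GFP crosses unless the reviewer named them. If something looks off, DAPI and phalloidin will show nuclei and cones within days.

If all is normal, keep the sentence. Without EM, write "dispensable for male fertility, with no detectable defect in spermatogenesis by light microscopy". If there's a rescuable deficit, report it and change the sentence.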